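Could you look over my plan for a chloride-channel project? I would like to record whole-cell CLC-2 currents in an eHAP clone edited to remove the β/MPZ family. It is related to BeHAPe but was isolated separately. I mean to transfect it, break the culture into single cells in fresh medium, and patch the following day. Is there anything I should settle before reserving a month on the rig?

Check the resuspension medium first. BeHAPe cells bleb in fresh medium, which ruins them for patching, whereas conditioned medium leaves them smooth. Your clone may share that weakness, so a small pilot is worthwhile.

Grow a dish to confluence in IMDM with 10% fetal calf serum and keep it going for another week. Put its medium through a 0.22 µm filter and hold it at 4 °C. Then divide one culture in two. Wash, resuspend and replate half in fresh medium and half in the conditioned batch. The next day, have someone code the dishes, score the blebs, and count gigaohm seals.

If the fresh half is smooth and seals equally well, I would drop my concern and keep your routine. If only the conditioned half does well, adopt that medium and allow for slow data collection.

Pipette both halves softly. I suspect shear adds to the blebbing, though equally smooth cells after ordinary trituration would persuade me otherwise for your clone. Run the pilot before you reserve the month.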